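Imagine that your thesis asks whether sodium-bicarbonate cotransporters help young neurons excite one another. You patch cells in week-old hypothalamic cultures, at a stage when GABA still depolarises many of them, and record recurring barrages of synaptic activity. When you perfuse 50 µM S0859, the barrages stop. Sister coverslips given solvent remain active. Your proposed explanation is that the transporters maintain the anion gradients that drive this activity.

A current can disappear because its driving force has gone or because its channels no longer conduct. You have assumed the first. Yet this much S0859 can wipe out postsynaptic GABA-A responses in a few minutes, with glutamatergic currents spared. Where GABA drives activity, that alone may bring silence, and a solvent control cannot reveal it. We have only limited evidence, from mature hippocampal cultures, so you must examine your own preparation.

Begin by supplying the agonist yourself, since spontaneous currents dwindle whenever a network goes quiet. Add tetrodotoxin and puff 30 µM isoguvacine before, during and after the drug. Keep the dose, duration and culture age the same as in your original experiment.

Next, separate the two explanations. Use whole-cell recording with a defined chloride concentration and strong pH buffering, collect responses at several voltages, and fit I = g(V − E_GABA). Picture that line. Changing the gradients mainly slides its zero crossing along the voltage axis, whereas inhibiting receptors flattens it. Your fractional block is 1 − g_drug/g_baseline, which you judge against rundown in solvent.

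Third, if the line flattens, titrate gabazine until it flattens equally, and apply that dose to an active culture. If the barrages stop again, receptor inhibition could explain your observation.

Fourth, approach the transporter without the drug. Knock it down or delete it, and assess transport through pH recovery, because resting pH, chloride and E_GABA need not change. Should S0859 still silence a knockout, the missing isoform is unnecessary for that effect, although its relatives may be involved.

Here is the standard to remember. You may claim transporter involvement when a manipulation that leaves GABA-A conductance intact also suppresses the barrages. Before then, your thesis should say that S0859 stopped the activity, and that you have yet to separate its actions on receptors and transporters.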